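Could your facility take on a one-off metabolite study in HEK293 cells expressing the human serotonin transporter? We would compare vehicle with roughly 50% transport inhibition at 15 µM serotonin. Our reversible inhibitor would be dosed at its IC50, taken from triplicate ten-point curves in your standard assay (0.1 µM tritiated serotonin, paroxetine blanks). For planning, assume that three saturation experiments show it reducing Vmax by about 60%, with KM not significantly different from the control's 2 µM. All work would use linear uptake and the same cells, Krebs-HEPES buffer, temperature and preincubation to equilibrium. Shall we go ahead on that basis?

The standard assay registers the inhibitor concentration that halves specific uptake at 0.1 µM serotonin. You want that concentration to halve uptake at 15 µM. With a KM of 2 µM, those conditions put the transporter at about 5% and 88% of its maximum rate, so the dose transfers only if the inhibitor works about equally well on mostly empty and mostly busy transporters.

Could anything else shift the potency? Matching cells, buffer and temperature removes the obvious assay differences. Equilibrium preincubation deals with slow binding, linear uptake argues against depletion, and paroxetine blanks remove background from the IC50 estimate.

What, then, shows that substrate concentration is irrelevant? The fall in Vmax argues against purely competitive inhibition. If KM were truly unchanged, inhibition would be purely noncompetitive and the IC50 would carry over. But a nonsignificant difference across three experiments does not establish that KM is unchanged. Without a narrow confidence interval, mixed inhibition remains possible.

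Would a shift small enough to miss matter? In a simple mixed model, suppose the inhibitor binds the loaded transporter half as tightly as the empty one. A dose that lowers Vmax by 60% would move KM from 2 to 3.2 µM, and your IC50 dose would inhibit by only about 36% at 15 µM. With the preference reversed, KM would be 1.4 µM and inhibition about 64%. Three moderately noisy experiments could miss either shift. The proposed dose may be right, but there is a real risk of attributing metabolite changes to half inhibition when it was nearer one third or two thirds. More replicates at 0.1 µM would not resolve this.

Before the metabolite study, we should run one inhibitor curve in triplicate at 15 µM serotonin, adding unlabeled serotonin to the tracer and using matched paroxetine blanks. If your existing dose gives close to 50% inhibition, we will keep it. Otherwise, we will run the study at the IC50 from the new curve.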